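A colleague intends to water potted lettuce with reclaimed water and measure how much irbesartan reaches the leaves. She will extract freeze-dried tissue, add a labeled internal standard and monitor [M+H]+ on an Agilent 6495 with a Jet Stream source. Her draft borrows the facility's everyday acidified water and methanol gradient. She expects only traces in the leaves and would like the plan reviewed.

The change that matters most is to substitute 1 mM ammonium fluoride for the usual 0.1% formic acid. Most sartans gain about an order of magnitude in response on at least one 6495 with this source, and an internal standard cannot rescue an undetectable peak. Leaf background could reduce the practical benefit, so spike an extract at 5–10 ng/mL and compare triplicate 2 µL injections under otherwise matching conditions, flushing between additives. She should develop the assay with fluoride and keep it provided irbesartan's weaker transition has better signal-to-noise.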